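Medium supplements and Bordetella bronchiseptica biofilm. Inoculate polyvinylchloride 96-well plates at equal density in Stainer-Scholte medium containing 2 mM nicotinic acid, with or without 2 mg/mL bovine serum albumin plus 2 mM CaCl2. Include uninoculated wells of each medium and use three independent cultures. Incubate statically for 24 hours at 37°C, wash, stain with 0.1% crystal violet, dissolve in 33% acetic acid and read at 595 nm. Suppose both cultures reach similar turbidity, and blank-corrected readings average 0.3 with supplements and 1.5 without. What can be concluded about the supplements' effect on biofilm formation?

Let's follow the bacteria from inoculum to absorbance. We start with equal numbers in 2 mM nicotinic acid, which shifts Bordetella towards the intermediate Bvg state that favours biofilm. Could albumin soak up the nicotinic acid and change that state? At 2 mg/mL we have roughly 30 µM albumin, so even several binding sites per molecule would remove only a few percent. We can set that aside.

Next the cells multiply, ending up either on the plastic or in suspension. Similar turbidity argues against poor growth, although calcium can precipitate with the medium's phosphate and add cloudiness of its own. To conceal a fivefold growth deficit, mineral would have to supply most of the turbidity, and we would see that plainly in the uninoculated supplemented wells.

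Then we wash, discarding suspended cells and loose clumps. Crystal violet binds the remaining cells and matrix, and acetic acid releases it for reading. Dye held by plastic or adsorbed medium is subtracted with the matching blank, and soluble albumin has gone before it could compete for stain. Our final number therefore tracks biomass that stayed attached. Albumin might have lowered it simply by coating the PVC, and that could account for much of the difference. However, this would still be a real reduction in biofilm on that surface, so it limits only what we can say about mechanism.

We can conclude that albumin plus calcium reduces adherent, stainable biofilm by about 80%, or fivefold, on PVC at 24 hours in this medium, without an evident growth defect. The comparison does not tell us whether one supplement or both are needed, or whether they act on the bacteria or the surface.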